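A single-armed antibody fragment must cling to its influenza antigen all the way through a sizing column to be seen by electron microscopy. Weak binders possibly let go, leaving boosted sites off the map. More imaging cannot recover anything that departed during preparation, and users should budget with that in mind.

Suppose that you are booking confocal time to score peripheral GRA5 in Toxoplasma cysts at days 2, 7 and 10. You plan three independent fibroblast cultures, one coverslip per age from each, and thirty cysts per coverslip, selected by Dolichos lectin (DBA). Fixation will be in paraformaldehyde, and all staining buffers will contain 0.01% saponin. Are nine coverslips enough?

Here too, the target faces a long wash before anyone counts it, so replication would only make a biased figure more precise. GRA5 is the departing fragment and saponin staining is the column. Cysts are known to become more detergent-sensitive as they mature, so about half may lack a rim by day 10, reproducibly imitating relocalization.

We advise 27 coverslips, three per age per culture. Give the first 0.01% saponin for 10 minutes, use no detergent afterwards, and score GRA5 there. Because this leaves day-2 walls invisible with DBA, select cysts by transmitted light and confirm with a bradyzoite marker. Keep saponin throughout on the second to show those walls. Use 0.2% Triton X-100 on the third as an extraction control, and report each treatment separately.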